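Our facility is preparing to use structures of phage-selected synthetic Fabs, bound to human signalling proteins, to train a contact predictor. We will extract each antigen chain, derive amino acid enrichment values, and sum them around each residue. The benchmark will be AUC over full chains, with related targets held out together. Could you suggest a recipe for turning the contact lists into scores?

The usual recipe compares contacts with exposed non-contacts, and its drawback is a lower full-chain AUC. The stricter the definition of exposed, the more you lose, up to nearly 0.1 by the time you require 10% relative accessibility. Modelling exposure separately still leaves a shortfall. This is established for antigen chains from antibody complexes generally, so plan on it for synthetic Fabs and check it on your held-out targets.

1. In each training fold, pool every non-contact residue, whether buried or exposed.
2. Set each amino acid's value to log(frequency among contacts / frequency in that pool).
3. Sum the values inside a Cα radius of about 22 Å, scaling from 1 in the middle to 0.2 at the outside, without sequence smoothing.
4. Deduct the side-chain half-sphere neighbour count, choosing its radius and coefficient on training data. Expect roughly another hundredth of AUC.

Should you later switch to precision among the top few residues, compare backgrounds afresh, since that case is unsettled. For your present benchmark, use the complete pool.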